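Why would a permanent, harmless edit fade from a culture? I've been reading about editors delivered with polyethylenimine. The edited cells probably get the heaviest dose of toxic reagent, then lag while their neighbours divide, so their share drops without any edit being undone.

A yeast CRISPR plasmid with two GAL1 promoters has a similar problem. Big colonies tend to be unedited, probably because recombination between the promoters discards the machinery that slows everyone else. Either way, good growth belongs to the wrong cells.

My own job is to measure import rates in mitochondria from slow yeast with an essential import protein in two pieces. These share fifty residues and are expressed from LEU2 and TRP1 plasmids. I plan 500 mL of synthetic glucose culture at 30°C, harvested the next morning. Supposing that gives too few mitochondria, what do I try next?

I'd be tempted by whatever makes the culture grow faster. But in a hampered population, extra growth may come from a minority that is no longer hampered. My split protein is the equivalent of the toxic dose, and my overlap could recombine like those promoters, this time restoring a gene. I'd get a handsome pellet and underestimate the defect.

I can't make the burden gentler, since it is my experiment, and both fragments may need the overlap for stability. Nor can I trust viability to keep both plasmids: full-length protein can reappear after one rich-medium night. I'll keep leucine and tryptophan out of every plate and flask, scale to two litres, and allow four measured doubling times to go from OD600 0.05 to 0.8. Then I'll immunoblot, and discard any preparation with full-length protein.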